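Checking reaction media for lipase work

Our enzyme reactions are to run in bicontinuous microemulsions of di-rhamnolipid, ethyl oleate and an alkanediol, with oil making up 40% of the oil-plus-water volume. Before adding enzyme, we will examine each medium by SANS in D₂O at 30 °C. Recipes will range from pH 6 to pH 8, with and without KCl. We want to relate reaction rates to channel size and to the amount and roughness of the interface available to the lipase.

Di-rhamnolipid microemulsions can fit the Porod law well while giving unusual film parameters. Roughness comes out at half or less of ethoxylate values, and area roughly 10–50% above what the domain size implies. This is known for technical-grade surfactant with isopropyl myristate and alkanediols, at equal oil and water volumes and 35 °C. Its reach to our oil and mixing ratio is not established, so we take the same precautions.

1. Obtain the period d and correlation length ξ from a Teubner–Strey fit restricted to the peak. These carry the structural interpretation because they do not rely on the tail model. The domain size is half of d.

2. Allow for multiple scattering in strong scatterers, such as salt-free media. Left uncorrected, it reduces ξ.

3. Remove the background, then fit the tail to Kq⁻⁴exp(−q²t²) to find K and the roughness t. Convert K to area per volume with S/V = πφ(1−φ)K/Q, where Q is the scattering invariant and φ is 0.4.

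4. Graph q⁴exp(q²t²)I against q, which makes a true Porod region appear flat. In the isopropyl myristate system, a broad shoulder replaces that region at pH 8 without salt, and traces survive at the highest q with KCl. A multiple-scattering correction does not remove the shoulder.

5. Set S/V beside 14φ(1−φ)/d, or 3.36/d for our media. If the Porod value is higher by more than fit and background uncertainty, record that the medium shares the discrepancy. Do not substitute the estimate, because it is rough and borrows its prefactor from ethoxylates.

6. Leave t and S/V out wherever a shoulder covers the high-q range, and call them apparent everywhere else. This keeps them from being read as the real surface the enzyme meets. Do not add salt or acid to rescue a curve, since that makes a different microemulsion.

7. Interpret the reaction rates against d and ξ.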